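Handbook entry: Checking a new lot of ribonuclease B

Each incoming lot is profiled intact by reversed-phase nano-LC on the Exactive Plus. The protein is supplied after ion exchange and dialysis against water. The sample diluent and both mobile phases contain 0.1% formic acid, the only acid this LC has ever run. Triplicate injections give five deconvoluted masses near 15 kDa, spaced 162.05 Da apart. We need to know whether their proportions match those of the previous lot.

1. Read the solvent record before assigning peaks. When trifluoroacetic acid (TFA) is present, it can cling to the protein and add satellites in steps of 113.993 Da that resemble glycoforms. These can survive in-source collision-induced dissociation and call for gentle activation in the collision cell. Here, neither the sample nor the LC contains TFA, so keep the standard acquisition settings.

2. Assign the five masses as glycoforms. Their spacing matches one hexose, as expected for the high-mannose series of this protein.

3. Deconvolute both lots with the same retention window, charge range and threshold, because processing differences can shift the apparent proportions.

4. Divide each glycoform's intensity by the sum of all five in that injection. This compensates for differences in the amount loaded.

5. Calculate the mean and standard deviation across the three injections, and compare the lots against the usual acceptance limits. The replicates show how much variation comes from the measurement itself.

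6. Label the glycan compositions as proposed, since intact mass does not establish structure.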